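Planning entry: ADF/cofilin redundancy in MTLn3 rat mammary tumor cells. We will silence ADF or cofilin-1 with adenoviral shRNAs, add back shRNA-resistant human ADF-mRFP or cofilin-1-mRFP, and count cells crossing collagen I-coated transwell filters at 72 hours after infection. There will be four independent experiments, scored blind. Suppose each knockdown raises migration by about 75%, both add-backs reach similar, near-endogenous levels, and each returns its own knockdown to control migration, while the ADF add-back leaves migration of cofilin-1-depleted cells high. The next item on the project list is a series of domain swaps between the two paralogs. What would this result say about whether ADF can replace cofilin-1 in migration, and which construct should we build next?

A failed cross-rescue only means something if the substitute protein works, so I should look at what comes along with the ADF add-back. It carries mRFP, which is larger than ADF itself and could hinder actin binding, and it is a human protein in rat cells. The fusion does return ADF-depleted cells to control migration, so it is not dead. But how demanding is that test? Those cells keep their cofilin-1, and once migration is back to normal the assay cannot distinguish barely sufficient activity from plenty. Covering for cofilin-1 could require activity or a binding surface that ADF's usual role hardly calls on. The tag could compromise that without my noticing.

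Cofilin-1-mRFP offers limited reassurance, because it too has only been asked to do its own job. Near-endogenous expression tells me the molecules are present, though not how well each one works. I am left with two explanations for the same pattern: ADF lacks something cofilin-1 has, or it loses something when joined to mRFP. These data cannot choose between them, and only the first gives the swaps a native difference to map.

I would therefore leave open whether ADF can replace cofilin-1 in migration, since the failure may belong to the fusion. The next construct should be untagged, shRNA-resistant human ADF, tested in cofilin-1-depleted cells with ADF-mRFP in parallel and expression compared by immunoblot. The swaps can wait for that answer.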